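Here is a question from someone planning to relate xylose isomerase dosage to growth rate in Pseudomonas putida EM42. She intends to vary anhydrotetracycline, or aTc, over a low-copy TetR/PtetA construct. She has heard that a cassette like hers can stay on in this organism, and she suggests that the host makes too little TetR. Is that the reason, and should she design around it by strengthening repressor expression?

The effect is real. At least one TetR/PtetA cassette that E. coli regulates is virtually constitutive in an EM42-derived strain, even at low copy. But nobody has established why. Too little TetR is a possibility, and making more is an experiment that may or may not help.

Nor should she assume that her cassette is affected. Different labs see different behaviour, and other Tet designs induce in P. putida, some weakly and some several hundredfold.

So have her put GFP into her own construct. She grows three independent transformants each of EM42 and E. coli for two hours, with and without 0.5 µM aTc. She subtracts each host's empty-vector fluorescence and divides induced by uninduced, with E. coli as the positive control. Bright EM42 cells with a ratio near one mean that aTc isn't setting the dosage, so flat growth rates would say nothing about the enzyme.

If that happens, she tries another regulator and retests. If untreated cells are near background and treated cells are bright, she keeps the cassette and runs her dose series.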